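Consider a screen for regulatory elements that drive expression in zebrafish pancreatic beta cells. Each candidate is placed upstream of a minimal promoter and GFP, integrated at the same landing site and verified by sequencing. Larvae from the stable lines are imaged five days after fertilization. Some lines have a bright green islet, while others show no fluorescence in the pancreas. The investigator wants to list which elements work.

A dark pancreas has two possible meanings. The beta cells may be present with the reporter off, or the line may have lost those cells or changed their identity. Sequencing, a common landing site and bright sister lines cannot separate these explanations. Neither can imaging more larvae for GFP.

Before calling an element inactive, stain that line for both GFP and insulin, which identifies beta cells independently of the transgene. Use spectrally separate secondaries on about ten age-matched larvae, and image the whole islet. A positive line processed alongside defines normal islet size and staining.

GFP in insulin-positive cells means the element is active. Normal insulin staining without GFP means no detectable activity at five days. When both are missing, report the line as inconclusive. Repeat the stain to check for technical failure, then try a second marker and an independent founder. Missing insulin alone proves neither that cells died nor that the element was responsible.

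Report the three classes separately with larval counts, and calculate the success rate as active lines divided by all lines tested.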